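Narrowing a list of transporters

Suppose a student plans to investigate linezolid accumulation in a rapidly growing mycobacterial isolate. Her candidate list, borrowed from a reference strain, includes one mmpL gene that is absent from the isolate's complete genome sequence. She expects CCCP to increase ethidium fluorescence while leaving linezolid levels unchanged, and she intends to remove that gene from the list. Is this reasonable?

It is. Removing a candidate is risky when the cells carry it and the only evidence against it is a negative CCCP result. In Mycobacterium abscessus, an MmpL protein can limit linezolid accumulation even though CCCP does not detectably raise the drug.

Here, however, the isolate lacks the gene, so its product cannot contribute, whether or not CCCP works in the assay. There is nothing to knock down. The student should describe a flat reading as "no detectable CCCP effect", retain the transporters her isolate does encode, and remove this one as planned.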